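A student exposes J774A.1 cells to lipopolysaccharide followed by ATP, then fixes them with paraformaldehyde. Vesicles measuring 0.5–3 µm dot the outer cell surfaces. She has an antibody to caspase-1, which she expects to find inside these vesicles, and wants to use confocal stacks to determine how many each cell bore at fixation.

**How should she let the antibody in?** She should use 0.0015% SDS plus 0.0006% Triton X-100 in PBS for 8 minutes at room temperature, followed by one careful wash.

**Why would ordinary 0.1% Triton mislead her?** Cells would remain but lose vesicles, which can come off in as little as 0.01% SDS plus 0.004% Triton.

**Does the milder treatment preserve the original number?** No, staining can still remove around half, making her count a lower bound. This figure is rough, so she should compare transmitted-light counts before and after staining.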